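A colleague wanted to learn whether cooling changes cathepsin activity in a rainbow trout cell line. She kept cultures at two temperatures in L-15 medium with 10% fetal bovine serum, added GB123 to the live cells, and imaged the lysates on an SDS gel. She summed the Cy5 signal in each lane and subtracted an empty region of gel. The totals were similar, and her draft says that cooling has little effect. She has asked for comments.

Summing a lane treats all SDS-resistant fluorescence as reacted probe, but this non-quenched probe can also mark bovine albumin from the medium independently of its warhead. That signal could mask a temperature effect.

She should repeat with amide GB125 and JPM-OEt pretreatment controls. A prominent 66 kDa band is expected with active probe and amide alike, whereas quenched GB119 should give little. She should then compare only bands that the inhibitor reduces and the amide does not produce. Evidence across systems is thin, so her controls must establish the trout pattern.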